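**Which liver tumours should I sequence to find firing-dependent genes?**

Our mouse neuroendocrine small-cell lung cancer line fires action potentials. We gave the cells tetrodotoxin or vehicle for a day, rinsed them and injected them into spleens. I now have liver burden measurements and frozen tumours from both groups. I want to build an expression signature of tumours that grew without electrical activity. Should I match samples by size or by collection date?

**Best answer:** Neither will give you that signature, because the block ended at the rinse. Silenced cells can compensate and become overactive on release, raising phospho-CREB, colony formation and liver burden. Your treated group may therefore represent stimulation.

Before sequencing, grow tumours under inhibition that lasts. Express the chloride channel PSAM4-GlyR, verify that its ligand uPSEM817 suppresses firing in your line, and keep dosing throughout growth, with vehicle and channel-free controls. Collect tissue while the ligand is still acting. Label your existing samples "washout, possibly stimulated".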